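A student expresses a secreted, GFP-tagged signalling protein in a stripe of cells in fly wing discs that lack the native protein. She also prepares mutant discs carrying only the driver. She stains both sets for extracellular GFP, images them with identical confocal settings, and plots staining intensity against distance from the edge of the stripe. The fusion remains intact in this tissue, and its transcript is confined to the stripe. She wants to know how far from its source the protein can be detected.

Start from what contributes to a pixel. At distance x, an expressing disc gives I(x) = B(x) + kC(x), where B is background staining, C is the amount of tagged protein, and k converts that amount to brightness. A driver-only disc contains no tag, so it gives I₀(x) = B(x). The difference is therefore I(x) − I₀(x) = kC(x).

An extra term would enter if she were inferring range from a cellular response, such as polarity. Overexpression can shift distant cells even when signalling is impossible. She would then have to express the construct in animals lacking its binding partner, and subtract their shift from their own baseline.

Here the stain detects the protein itself, so no cellular response stands between its arrival and the measurement. Removing its receptor could even change C(x), because receptors can trap or clear ligands.

The ordinary comparison is right. She should subtract the mean driver-only profile, calculate confidence intervals across discs, and report how far staining stays continuously above background. That distance is the protein's detectable spread at these settings.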